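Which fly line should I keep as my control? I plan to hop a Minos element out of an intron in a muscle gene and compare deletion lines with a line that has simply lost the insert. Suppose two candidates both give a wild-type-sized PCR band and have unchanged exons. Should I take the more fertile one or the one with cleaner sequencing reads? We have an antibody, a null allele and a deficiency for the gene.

Best answer: Choose after staining them. A Minos line can lack detectable protein despite complete excision and unchanged coding sequence, so either candidate could be a mutant. How often this happens is unknown, and your band describes only the DNA you amplified.

Confirm that the antibody signal disappears in animals lacking the gene, then stain homozygotes of both candidates beside wild type and the null. Cross any repeatedly faint line to the deficiency and the independent null, and keep it as a mutant if it fails to complement. Use a line whose sequence, protein and phenotype are normal as your control.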